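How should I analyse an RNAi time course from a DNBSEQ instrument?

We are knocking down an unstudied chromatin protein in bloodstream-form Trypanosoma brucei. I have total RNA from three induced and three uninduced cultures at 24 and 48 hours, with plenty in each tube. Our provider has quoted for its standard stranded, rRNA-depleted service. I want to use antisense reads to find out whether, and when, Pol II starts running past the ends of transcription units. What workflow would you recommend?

Best answer: Change the order so that every RNA sample also gets a poly(A) library. Whichever sequencer you use, the two preparations expose different defects, and you don't know which your knockdown causes.

Depletion recovers roughly 10–100 times more baseline antisense. It shows broad increases like the one caused by losing histone variant H4v, which poly(A) selection barely registers. However, it misses the local peaks that poly(A) selection shows after base J loss, probably because the baseline swamps them. Buying more reads won't make that fold change larger.

1. Divide each tube between a stranded oligo(dT)-selected library and a stranded, random-primed, rRNA-depleted library, keeping all three replicates.
2. Count the strands separately along entire chromosomes in 5 kb windows, stepping by 1 kb. Use wider windows if reads are scarce. Assign antisense from each unit's direction, bearing in mind that readthrough at head-to-tail junctions lands on the sense strand.
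3. Scale to reads per million mapped reads, then divide induced by uninduced for each time point and preparation. Don't scale to total antisense or unit interiors, which would erase a uniform rise.
4. Draw the ratios over the unit boundaries, and give termination-site peaks and unit-wide increases separate scores.
5. Confirm that sense coverage holds steady, and compare uninduced antisense between preparations. Do check this, because the range above rests on limited evidence and may depend on kit and instrument. If available, include J-null RNA as a poly(A) positive control and H4v knockout RNA for depletion.
6. State the RNA fraction alongside every onset time. A flat result in one fraction cannot establish that termination is still normal.

Both libraries measure accumulated RNA. A change seen only after poly(A) selection could also come from altered processing or stability, so you would need nascent RNA measurements to attribute it to readthrough.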